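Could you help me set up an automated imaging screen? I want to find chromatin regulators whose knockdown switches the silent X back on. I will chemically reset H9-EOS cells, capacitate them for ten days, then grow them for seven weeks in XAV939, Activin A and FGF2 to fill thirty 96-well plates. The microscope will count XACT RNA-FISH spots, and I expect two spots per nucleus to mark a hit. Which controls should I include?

Those seven weeks in XAF, your three-factor medium, would remove the starting state your screen needs. In these cells, expect about a quarter to lose their inactive X marks by week three, and bulk XIST to vanish by week seven. Even your negative controls would be eroded.

Grow the cells in E8 with daily feeding. Roughly a tenth will be eroded at three weeks, and bulk XIST stays near that week's level through week seven. E8 cultures can erode too, so bank cells after capacitation and screen in smaller, earlier batches.

Change the image classifier as well. XACT can persist on an X that still carries both XIST and H3K27me3, so two spots would give false hits. Add XIST RNA-FISH and H3K27me3 immunostaining, and call a nucleus eroded when both the cloud and the domain are absent. Image controls after capacitation, at three weeks and in non-targeting wells at readout. Confirm reactivation in hits by nascent RNA-FISH for X-linked genes.

Build the screen on early E8 cultures, with both marks checked before plating.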